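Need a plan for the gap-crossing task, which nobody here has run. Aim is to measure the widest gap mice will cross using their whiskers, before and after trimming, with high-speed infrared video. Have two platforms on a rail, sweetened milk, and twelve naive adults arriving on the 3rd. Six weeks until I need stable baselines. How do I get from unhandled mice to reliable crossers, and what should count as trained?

Six weeks is enough if you start with the platforms touching and widen gradually.

1. In week 1, let them settle, then begin tunnel or cup handling and offer milk in the cage.
2. In week 2, give ten minutes daily on the joined platforms, with milk at each end. If motivation is poor, use approved food restriction to about 90% of starting weight.
3. In weeks 3 and 4, work under infrared only, with padding below. Run 15 to 20 trials daily for 10 to 20 µL each, widening by 0.5 cm after four crossings in five. Step back after two refusals.
4. In weeks 5 and 6, mix widths from about 3 to 7 cm randomly, so they must feel for the edge. Include a few unreachable gaps to expose blind jumping.

I'd call a mouse trained when it crosses at least 90% of easy gaps within 30 s, refuses unreachable ones, and its 50% crossing width stays within 0.5 cm over three sessions. Expect roughly 5 to 6 cm, and a couple of dropouts.

Check on video that only whiskers reach across the widest gaps, since nose contact can hide a trimming effect. Wipe the platforms and deliver milk after crossing to limit odor guidance. Sham trim during baseline, so handling doesn't explain the later drop.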